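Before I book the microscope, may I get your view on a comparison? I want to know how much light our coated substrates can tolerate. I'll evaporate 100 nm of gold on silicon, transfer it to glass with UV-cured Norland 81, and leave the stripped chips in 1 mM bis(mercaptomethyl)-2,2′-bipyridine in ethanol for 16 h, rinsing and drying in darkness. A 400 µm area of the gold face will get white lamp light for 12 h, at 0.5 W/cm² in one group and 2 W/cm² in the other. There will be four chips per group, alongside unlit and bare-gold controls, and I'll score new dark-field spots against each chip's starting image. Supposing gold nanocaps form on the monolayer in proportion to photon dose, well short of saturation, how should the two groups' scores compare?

Over 12 hours, the two groups receive 21.6 and 86.4 kJ/cm². With the same lamp spectrum, as obtained using neutral density filters, the photon doses differ fourfold.

One possible complication is that the adhesive could cure further, shrink or blister under illumination, raising bumps that scatter like nanocaps. This requires appreciable light or heat to reach it. A 100 nm gold film transmits well under one percent across most of the lamp's spectrum, and the glue is already cured. At the higher intensity, a spot 400 µm across receives only about 2.5 mW, much of it reflected. The resulting warming is roughly one to a few degrees, far short of the tens of degrees or more likely to be needed for blistering, and too little to add much thermal growth.

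Existing bumps and pinholes are removed from the score by the starting images. The illuminated bare-gold chips share the same support and would reveal light-induced glue features, while unlit coated chips would reveal delayed effects of the ethanol soak. The support is therefore unlikely to contribute appreciably.

Under the stated proportionality, the 2 W/cm² group should show about four times as many new spots per area as the 0.5 W/cm² group, after subtracting any small control background. The comparison is sound as planned.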